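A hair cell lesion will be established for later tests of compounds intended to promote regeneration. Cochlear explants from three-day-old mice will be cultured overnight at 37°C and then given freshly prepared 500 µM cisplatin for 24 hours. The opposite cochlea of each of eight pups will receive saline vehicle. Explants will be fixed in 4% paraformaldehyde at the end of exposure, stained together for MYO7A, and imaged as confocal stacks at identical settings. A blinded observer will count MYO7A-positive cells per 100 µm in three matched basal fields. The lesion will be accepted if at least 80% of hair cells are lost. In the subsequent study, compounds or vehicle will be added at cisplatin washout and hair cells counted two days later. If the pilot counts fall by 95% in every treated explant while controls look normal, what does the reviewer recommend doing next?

A 95% fall in every treated explant would be hard to blame on chance or observer bias. The opposite ears control for the animal and for culture, the fields are matched, and counting is blind. Shared staining and normal controls argue against antibody failure, while confocal stacks make it unlikely that cells simply left the focal plane. I would believe that MYO7A-positive cells had disappeared.

Does that mean the hair cells have died and left tissue capable of replacing them? A 500 µM dose is very high, and cisplatin damages DNA and disrupts transcription and protein synthesis in many cell types. Injured hair cells could remain in place with MYO7A below the detection threshold. Fixing immediately after exposure gives them no opportunity either to recover or to be cleared. If some regained the marker after washout, a compound that merely helped them recover would raise my count and be called regenerative. Vehicle controls would not expose that mistake, because the compound's benefit would be real.

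The same count could also conceal much wider destruction. New hair cells in a neonatal cochlea arise mainly from supporting cells, which cisplatin can kill or leave unable to respond. If they are dying too, even an effective regenerative compound would fail. An acceptance rule with only a minimum loss rewards that outcome, and MYO7A alone cannot distinguish either problem from the selective lesion I want.

I would hold off accepting the lesion and run one small repeat, examining explants both at washout and after two days in drug-free medium. Alongside MYO7A, I would use phalloidin with a nuclear stain to see whether hair cells are physically gone, and SOX2 to count surviving supporting cells. I am unsure which problem will appear, but at this dose I doubt that the lesion is clean. Compound testing should begin only if the hair cells are absent, stay absent and leave a supporting cell layer behind. Otherwise I would lower the dose.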